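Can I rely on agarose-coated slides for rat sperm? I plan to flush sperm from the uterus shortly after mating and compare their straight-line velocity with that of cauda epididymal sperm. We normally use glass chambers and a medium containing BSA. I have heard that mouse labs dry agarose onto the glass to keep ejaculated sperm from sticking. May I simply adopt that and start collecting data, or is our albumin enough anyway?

Agarose is a good place to start, but see it work on your own samples before you depend on it.

On bare glass, roughly three quarters of fresh mouse sperm from the uterus stick by the head, constantly or on and off, even with BSA present. Few epididymal sperm do. A tethered cell keeps beating but goes almost nowhere, so if half are tethered and counted, mean straight-line velocity roughly halves. Filtering them out leaves you describing only the cells that stayed free. Rat sperm may or may not behave this way, but if they do, your comparison could show a slowdown that is really adhesion.

The coating makes both kinds of mouse sperm trackable. I would not assume that it frees every cell, or that it does as well in rats. Here is what to do.

1. Prepare 0.5% (w/v) agarose in purified water, heating to dissolve it. Coat both slides and coverslips, and dry them overnight.
2. Assemble coated and ordinary chambers of equal depth. About 20 µm works for mice, so confirm that your larger rat sperm have room to beat.
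3. Divide one fresh uterine sample, in your normal medium, between the two. This is the crucial choice, because epididymal cells that hardly stick could make either surface look good.
4. Score about 200 motile sperm in each chamber, counting those with a stationary head and a moving tail.
5. Confirm that the tails beat as vigorously on agarose as in the ordinary chamber.
6. In the main experiment, keep surface and depth identical for both sources, and report the attached fraction with each velocity.

If few fresh uterine cells attach to the agarose and the beat is unchanged, use it for both groups. If many attach, hold off on the comparison until you have a surface that leaves them free.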